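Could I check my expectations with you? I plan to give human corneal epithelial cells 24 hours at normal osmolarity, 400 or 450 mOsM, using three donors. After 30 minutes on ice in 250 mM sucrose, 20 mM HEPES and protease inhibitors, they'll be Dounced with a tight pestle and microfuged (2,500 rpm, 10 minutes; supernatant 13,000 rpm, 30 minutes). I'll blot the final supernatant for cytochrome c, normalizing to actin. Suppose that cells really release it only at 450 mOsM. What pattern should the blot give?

The blot reports cytochrome c that is soluble after fractionation, so the first concern is whether mitochondria could remain in the supernatant. In a typical microfuge, the two spins give roughly 600 g and 16,000 g. Thirty minutes at the higher speed is ample to pellet mitochondria and most sizeable fragments. Because mitochondria hold nearly all of a healthy cell's cytochrome c, a few percent carried over could produce a faint band. To erase or mimic the expected pattern, however, carryover would have to rival the true release or strongly favour one treatment, which is unlikely if the pellet is left undisturbed.

The sucrose buffer also acts osmotically. At roughly 280 mOsM, it is nearly isotonic for controls but hypotonic for cells adapted to 450 mOsM, which could swell by at most about 60 percent. That may make them easier to break, but mitochondria accommodate moderate swelling by unfolding their cristae, and extensive outer membrane rupture generally needs a much steeper drop. The tight pestle will nick some mitochondria in every sample, adding background, but is unlikely to create a strong band at 400 mOsM with moderate, matched stroke counts.

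Finally, the low salt content favours binding of positively charged cytochrome c to acidic membranes, so some released protein could be lost in the pellet. This could reduce the signal, but near-complete loss would be needed to hide substantial release, and low-salt sucrose buffers routinely recover it. HEPES and the protease inhibitors should not permeabilize mitochondria, and actin should be adequate for judging a clear increase.

The expected pattern is therefore a distinctly stronger band at about 12 to 15 kDa, relative to actin, at 450 mOsM, with similarly faint or absent bands at normal osmolarity and 400 mOsM. The size of the increase may vary among donors. Probing the supernatants for COX IV would confirm that mitochondrial carryover is low.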